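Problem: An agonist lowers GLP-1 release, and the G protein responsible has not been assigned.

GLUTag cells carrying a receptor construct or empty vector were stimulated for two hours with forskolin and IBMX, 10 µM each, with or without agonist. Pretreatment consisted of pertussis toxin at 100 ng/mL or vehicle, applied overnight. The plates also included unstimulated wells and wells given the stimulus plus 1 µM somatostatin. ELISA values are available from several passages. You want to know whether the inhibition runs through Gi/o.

Solution: Keep these data and make the usual comparison between toxin and vehicle.

Forskolin/IBMX causes trouble in GLUTag cells when it is paired with the Gq inhibitor YM-254890. That compound suppresses the stimulated secretion on its own, even at 100 nM, so experiments using it should start with 300 nM phorbol 12-myristate 13-acetate (PMA) as the stimulus. Your pretreatment was pertussis toxin, which spares the forskolin/IBMX response in control cells. There is no reason to change the stimulus.

1. Look over the raw concentrations. Forskolin/IBMX should lift secretion clearly above basal, and to a similar level in empty-vector cells with and without toxin.

2. Check the positive control. Somatostatin should inhibit release after vehicle pretreatment and lose most of that effect after toxin. If it still inhibits fully, repeat with fresh toxin before judging your receptor.

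3. Check the agonist in empty-vector cells. Any inhibition there cannot be credited to the introduced receptor.

4. For each passage, calculate the percent effect as 100 × (secretion with forskolin/IBMX and agonist / secretion with forskolin/IBMX alone − 1). Do this once using only vehicle wells and once using only toxin wells. Negative values indicate inhibition.

5. Compare the paired effects across independent experiments, averaging replicate wells within each experiment first. Report the difference with its confidence interval.

6. Read the outcome in the ordinary way. Inhibition that weakens or disappears after toxin supports Gi/o involvement. Inhibition that remains intact while the somatostatin effect is lost argues against it.

Base the assignment on the secretion values themselves. Calcium and cAMP measurements can add context, but a receptor can raise both while still reducing GLP-1 release.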